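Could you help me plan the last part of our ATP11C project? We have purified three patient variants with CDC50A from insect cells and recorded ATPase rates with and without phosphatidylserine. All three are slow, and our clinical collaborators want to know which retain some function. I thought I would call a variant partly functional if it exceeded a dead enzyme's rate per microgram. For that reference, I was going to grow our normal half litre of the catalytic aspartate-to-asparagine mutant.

Your reference could make functional variants look dead. Mutating that aspartate can greatly reduce expression of both subunits, and dividing contaminant activity by very little flippase inflates the threshold.

Make the glutamate-to-glutamine dephosphorylation mutant your preferred reference. In yeast Drs2p, this change, E342Q, preserves the yield that D560N loses. Insect-cell ATP11C may behave differently, so check both subunits in pilot eluates from equal culture volumes.

Then subtract each preparation's rate without phosphatidylserine before normalising. Report residual activity where stimulation reproducibly exceeds that of the well-expressed reference.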